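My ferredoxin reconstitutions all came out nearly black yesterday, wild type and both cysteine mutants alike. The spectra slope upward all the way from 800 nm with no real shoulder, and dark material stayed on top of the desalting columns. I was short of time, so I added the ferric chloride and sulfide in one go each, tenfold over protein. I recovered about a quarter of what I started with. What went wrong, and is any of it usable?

You almost certainly precipitated iron sulfide. Adding both reagents at once lets them react before the protein can take them up. The colloid explains the black color, sloping baseline and column residue, and probably dragged your protein down with it.

I wouldn't use these samples to compare the mutants or measure iron per protein, but you may rescue the protein. Spin anaerobically at 16,000 g for 10 minutes, then run gel filtration. A band near 400 to 420 nm with little absorbance at 800 nm suggests real cluster. Otherwise, strip it with EDTA and reductant, desalt and reuse it.

Try wild type alone first:

1. Reduce 50 to 100 µM protein with 2 to 5 mM DTT for 30 to 60 minutes, anaerobically, near pH 8.
2. Add iron one equivalent at a time, mixing and waiting five minutes between additions. Aim for about five equivalents per [4Fe-4S] cluster, or three per [2Fe-2S]. Ferrous ammonium sulfate is often gentler.
3. Add the same amount of fresh sulfide just as slowly. Brown is good, but stop if it turns gray.
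4. Incubate for two hours, or overnight in the cold, and spin before desalting.

If it still blackens, recheck the protein concentration, since dye assays often misjudge ferredoxins, or generate sulfide gradually with IscS and cysteine.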